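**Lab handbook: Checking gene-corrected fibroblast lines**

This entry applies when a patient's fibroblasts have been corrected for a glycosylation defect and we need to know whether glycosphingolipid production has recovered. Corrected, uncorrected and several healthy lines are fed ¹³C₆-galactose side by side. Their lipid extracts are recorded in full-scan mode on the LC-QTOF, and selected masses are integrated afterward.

The customary move is to lower glucose to favor the tracer, but both low-glucose and glucose-free media reportedly yield much less labeling, probably because fibroblasts need glucose to sustain synthesis.

1. Seed 12-well plates with about 100,000 cells per well, and allow a day for attachment.
2. **Feed fresh medium with 25 mM glucose** and 2.5 mM tracer. Omit starvation, which risks slowing synthesis.
3. Sample all lines together several times between 7 and 38 hours to confirm rising incorporation. Extract 30–50 µg of protein with internal standards to correct for recovery.
4. Integrate singly charged ions at +6.02 and +12.04 for lactosylceramide and GM3, adding +18.06 for Gb3. Epimerization labels the glucose residue too, so expect M+12 to dominate the first two.
5. Add the three labeled lipids together, because lactosylceramide becomes the other two. The sum measures relative incorporation.
6. Before changing the medium, try 0, 5 and 25 mM glucose for 24 hours at unchanged tracer, since support for step 2 is limited. Check labeled amount per milligram of protein and labeled fraction, which can disagree.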